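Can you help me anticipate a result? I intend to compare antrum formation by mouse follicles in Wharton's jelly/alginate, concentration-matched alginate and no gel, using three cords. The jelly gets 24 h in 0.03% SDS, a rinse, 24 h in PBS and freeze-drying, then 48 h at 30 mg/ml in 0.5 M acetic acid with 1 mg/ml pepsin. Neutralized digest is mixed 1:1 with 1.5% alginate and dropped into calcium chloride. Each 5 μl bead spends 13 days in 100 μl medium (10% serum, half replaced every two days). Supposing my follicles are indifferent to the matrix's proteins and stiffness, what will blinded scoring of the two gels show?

If proteins and stiffness don't matter, any difference must come from what accompanies the digest. SDS can bind tissue and survive washing, but you start with only 0.03%. Each bead holds about 75 μg of matrix, so even a residue of 1% by weight would give only about 7 μg/ml in the well. Roughly 2–3 mg/ml of serum albumin would bind most of that, making toxicity unlikely.

The acetic acid is easier to overlook, because neutralizing it leaves sodium acetate, up to 250 mM after mixing. Follicles in that mixture would experience roughly 500–650 mOsm, depending on your alginate's solvent. That would harm them if sustained, but they generally recover from a few minutes of shrinkage, and salt leaves such small beads within minutes. Even with no loss into the calcium bath, the well would start at only about 12 mM acetate, halving at each feed. Acetate also binds calcium too weakly to prevent gelation in excess calcium chloride.

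Pepsin could in principle attack the follicle's basement membrane or the medium's hormones, but it is inactive at culture pH, and only about 25 μg/ml would reach the well.

You should therefore see similar antrum formation in the two gels, within sampling variation, across all three cords. The no-gel group may differ because follicles attach and flatten. Add follicles to the neutralized mixture just before making the beads, in small batches, so the hypertonic exposure stays brief.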